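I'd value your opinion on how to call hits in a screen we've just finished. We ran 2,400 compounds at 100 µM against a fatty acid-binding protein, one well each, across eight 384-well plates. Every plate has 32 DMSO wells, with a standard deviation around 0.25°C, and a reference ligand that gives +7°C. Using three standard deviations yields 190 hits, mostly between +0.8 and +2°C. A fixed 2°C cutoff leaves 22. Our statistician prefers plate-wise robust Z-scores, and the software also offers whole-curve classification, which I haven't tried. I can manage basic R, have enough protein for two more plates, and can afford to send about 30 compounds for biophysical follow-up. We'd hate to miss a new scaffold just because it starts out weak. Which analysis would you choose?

I'd use plate-wise robust Z-scores, then retest generously. Compound wells usually scatter more than DMSO wells, so their median and MAD give a fairer baseline. In R, calculate (Tm - median(Tm)) / mad(Tm) per plate, and check plate maps for gradients.

Take roughly the top 100, rejecting distorted curves and high starting fluorescence. Whole-curve classification is useful for flagging these. Retest in triplicate on one plate, then titrate the best 40 on the other, at four concentrations in duplicate. Include DMSO and reference controls, plus separate protein-free blanks.

Choose your 30 by reproducibility, dose response and chemical diversity, reserving about ten places for weak new scaffolds that a 2°C cutoff would lose. Favor soluble compounds, since this pocket rewards greasiness. Detergent-like binding can also give small, dose-dependent shifts, so require saturable binding in follow-up. Detergent shifts vary in size and direction between proteins, so check 100 µM CHAPS in your retest, without making it a cutoff.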